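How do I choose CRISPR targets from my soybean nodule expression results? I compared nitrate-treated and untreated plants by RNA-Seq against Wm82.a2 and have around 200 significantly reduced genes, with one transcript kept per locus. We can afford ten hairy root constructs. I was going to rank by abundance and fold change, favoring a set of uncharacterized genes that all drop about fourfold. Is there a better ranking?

Many genes can drop by the same amount when they are all counting the same molecules. Sequencing libraries retain some rRNA, and Wm82.a2 contains dozens of "genes" that are actually pieces of ribosomal DNA. Less rRNA in the treated libraries lowers them all. They can occupy up to about a third of a list like yours, and your ranking would favor them. Keeping one transcript per locus does not help, because each has its own locus name.

Screen before you rank. Compare the annotation's transcripts with nuclear and organellar rRNA sequences, taking about 90% identity over 100 bases as a starting threshold. Record how many reduced and increased genes match. Ribosomal protein genes remain legitimate candidates.

Then find each library's rRNA share of total reads, f. A fourfold drop in f/(1−f) would account for your set if its members match rRNA. Redo normalization and testing without the matches, and pick targets that do not track f within treatments.

The screen has not been formally validated, so read the alignments for borderline candidates before ordering guides.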